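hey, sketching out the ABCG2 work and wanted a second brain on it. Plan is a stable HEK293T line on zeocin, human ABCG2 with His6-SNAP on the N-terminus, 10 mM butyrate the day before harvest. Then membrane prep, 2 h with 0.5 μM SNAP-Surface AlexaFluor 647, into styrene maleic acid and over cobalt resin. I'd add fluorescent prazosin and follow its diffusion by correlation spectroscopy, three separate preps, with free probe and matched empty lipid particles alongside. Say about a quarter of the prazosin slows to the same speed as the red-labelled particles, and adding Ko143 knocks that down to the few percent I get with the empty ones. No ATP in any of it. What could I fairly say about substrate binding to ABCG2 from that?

The first thing I'd weigh is whether His6-SNAP makes this a poor stand-in for native ABCG2. The tag would have to disturb folding or the drug cavity, but it sits on the cytoplasmic N-terminus, away from that transmembrane site, and ABCG2 generally traffics and transports with N-terminal fusions. Reduced surface delivery would matter little for binding to purified protein, and misfolded protein would hardly give Ko143-sensitive binding. I wouldn't hold the work up for that.

Fluorescent prazosin is also greasy, and your empty particles may not exactly match the native lipid and polymer content of the purified ones. That mismatch would have to raise a few percent to a quarter and also be reversed by Ko143. Your inhibitor comparison uses the same particles, and at ordinary concentrations with matched solvent, Ko143 is unlikely to empty a nonspecific lipid pool. Its bringing the signal down to the empty-particle level makes partitioning a poor explanation.

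One thing that needn't cancel is brightness. Correlation amplitudes weight each species by brightness squared, so if binding doubled the probe's brightness, a 25% slow amplitude would represent only about 8% of molecules. That could change the quoted fraction, so check counts per molecule before converting it to a concentration, but it doesn't undo the displacement.

You could fairly say that fluorescent prazosin binds specifically to purified ABCG2 in SMA lipid particles, that Ko143 blocks this binding, and that no added ATP is needed. That fits the nucleotide-free, inward-facing transporter being the state that accepts substrate. Report about a quarter of the signal as slowly diffusing, falling to background with inhibitor. The experiment doesn't measure transport, and an affinity or a claim of strictly competitive inhibition would need titrations.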